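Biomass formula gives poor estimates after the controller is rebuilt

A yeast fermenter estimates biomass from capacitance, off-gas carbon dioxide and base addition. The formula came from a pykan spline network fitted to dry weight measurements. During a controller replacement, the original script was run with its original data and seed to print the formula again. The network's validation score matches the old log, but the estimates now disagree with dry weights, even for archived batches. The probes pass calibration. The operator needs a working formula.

Suspect the symbolic conversion. Its choice of functions and constants can change between identical runs while the network stays effectively the same. Rerunning may never restore the original, and single-threading is no dependable cure. Use a saved copy if one exists.

To confirm, calculate fidelity on validation batches as 1 − Σ(e − n)²/Σ(n − mean(n))², where e is the formula's estimate and n the network's. Low fidelity with an accurate network identifies a bad copy.

To replace it, try about ten seeds. Repeat at least three, including the poorest and the one to be installed, about six times in shared and fresh processes. Forward all calibration data just before converting, then jointly refit constants for about 200 steps without the sparsity penalty. Archive every formula. Discard those with fidelity under roughly 0.5 and log how often this happens. The limit is tentative, so check survivors against dry weights, and choose before using test batches.

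To prevent recurrence, keep the formula itself under version control, or train with Chebyshev, power or Gaussian radial edges, which require no conversion.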